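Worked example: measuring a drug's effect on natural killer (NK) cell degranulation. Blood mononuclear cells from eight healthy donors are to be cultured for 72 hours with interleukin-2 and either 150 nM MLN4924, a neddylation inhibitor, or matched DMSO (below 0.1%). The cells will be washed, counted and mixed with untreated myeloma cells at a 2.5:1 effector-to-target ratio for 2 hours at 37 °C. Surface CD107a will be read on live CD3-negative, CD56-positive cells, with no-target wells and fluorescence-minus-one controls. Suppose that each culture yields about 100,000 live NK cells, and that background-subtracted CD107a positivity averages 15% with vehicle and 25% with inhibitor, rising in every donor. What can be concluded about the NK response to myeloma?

Three days of MLN4924 could kill or arrest some lymphocytes, leaving a more responsive subset behind. To turn 15% into 25% by selection alone, however, it would have to remove about 40% of the NK cells, all from among the non-responders. You recover about 100,000 live NK cells in both conditions, so that explanation would need substantial, conveniently matched compensating growth. Dead cells are also gated out, and the no-target subtraction accounts for surface CD107a caused by drug stress alone.

The inhibitor could also travel with the effectors and sensitize the myeloma cells. Washing should dilute 150 nM by orders of magnitude, though, and whatever leaks from the cells would have only two hours to alter target ligands. That is unlikely to produce a ten-point rise. The DMSO, interleukin-2 and handling are matched between conditions.

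Finally, counting total mononuclear cells can change the actual NK-to-target ratio if the drug reduces other populations. With equal NK yields, a loss of T cells would put more NK cells in each treated well and leave fewer targets for each, which would tend to reduce the responding percentage. Your CD3 and CD56 data will show any such shift.

You can conclude that MLN4924 pretreatment of interleukin-2-cultured mononuclear cells increases NK degranulation against these myeloma cells by about 10 percentage points, or 1.7-fold, consistently across the eight donors. The experiment does not measure target killing, and the drug could be acting either directly on NK cells or through other cells in the culture.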